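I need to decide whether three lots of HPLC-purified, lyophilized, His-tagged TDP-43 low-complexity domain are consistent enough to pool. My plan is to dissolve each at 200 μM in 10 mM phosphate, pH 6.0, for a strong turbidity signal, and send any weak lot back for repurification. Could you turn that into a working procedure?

A quick verdict from that test could send good protein back for repurification. Prepared your way, this domain is only about as turbid at 200 μM as at 20 μM. A lot containing less protein than you think could even score best, since 100 μM is cloudier than 200 μM.

1. Prepare each lot at about 40 μM, and verify the concentration instead of trusting powder weight alone. Dropping only to 100 μM is insufficient, because droplets there stay below a micrometer and do not merge.
2. Hold each for 5 min at 25 °C, then film several fields. You are looking for droplets a few micrometers in diameter that fuse.
3. If a lot is clear or shows only specks, view a twofold dilution before topping it up.
4. Before rejecting an outlier, check its final pH against the others with a microelectrode. If it differs, repeat the comparison with pH and age matched.

Pool the lots that agree in droplet size and fusion at 40 μM, and hold back any that still differ.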